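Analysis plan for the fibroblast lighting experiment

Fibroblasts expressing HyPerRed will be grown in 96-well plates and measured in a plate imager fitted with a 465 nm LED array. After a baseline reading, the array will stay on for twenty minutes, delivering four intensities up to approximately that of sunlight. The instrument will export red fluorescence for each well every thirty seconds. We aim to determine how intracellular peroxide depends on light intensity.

Bleaching may outweigh oxidation, so we expect briefly level readings followed by declines, steepest in the most strongly lit wells, even while peroxide rises. Because this shape is extrapolated from limited yeast evidence, a pilot plate will check it.

Every intensity will include identically treated wells expressing peroxide-insensitive C199S. After blank subtraction, we will calculate R(t) = (F/F0)_sensor / mean[(F/F0)_C199S], matching time and intensity. Assuming both probes bleach equally, R above 1 means that peroxide has made the sensor fade less than the control. Intensities will be compared using this relative measure.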